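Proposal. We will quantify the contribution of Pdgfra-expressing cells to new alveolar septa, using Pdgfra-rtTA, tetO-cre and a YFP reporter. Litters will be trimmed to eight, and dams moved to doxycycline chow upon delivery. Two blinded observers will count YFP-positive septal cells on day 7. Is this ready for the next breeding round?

Review. The design takes it on trust that a treatment supplied in bulk acts in every intended cell. Where some escape, the measured contribution falls short of the real one. Cultures given several plasmids together are a useful warning, since many cells inexplicably fail to express the full set.

Your escapers would be unrecombined Pdgfra cells, and both observers would faithfully count them as another lineage.

Please revise the induction first. On limited evidence, maternal chow alone labels newborns poorly, probably because they obtain too little doxycycline from milk. Give each pup one intraperitoneal dose of 100 mg/kg on the day of birth, with the dam on 625 mg/kg chow thereafter, and report the percentage of PDGFRα-positive cells expressing YFP.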